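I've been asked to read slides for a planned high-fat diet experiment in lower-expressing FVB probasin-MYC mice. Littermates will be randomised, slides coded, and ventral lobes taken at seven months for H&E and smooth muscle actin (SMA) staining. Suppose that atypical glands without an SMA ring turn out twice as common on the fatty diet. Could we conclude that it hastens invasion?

Observer bias would be most people's objection, but coded slides take care of that. What bothers me is that I'd be observing one change along a route and claiming arrival at its end. When an outcome needs several changes, those showing one will outnumber those showing all. I remember that Pseudomonas colonies can clear milk agar with one enzyme, and so pass as cooperators, while relying on neighbours for a second enzyme needed to grow on the protein.

My cleared milk would be the missing ring. In this model, cribriform lesions often lose nearly all their muscle while retaining basal cells and remaining in situ. A doubling might therefore mean only more precursors. Besides, microinvasion normally appears at around twelve months, so frequent carcinoma at seven would need checking. From the ring count I could report only suspected invasion.

To say more, I'll order keratin 5 or p63 on adjacent sections and make sure that benign glands stain. I'll search each bare border for flattened basal cells. Unequivocal carcinoma must both infiltrate stroma or fat and lack those cells entirely, including on a second level. Little nests pushing out from cribriform glands will get their own column, as apparent microinvasion. Their nuclei are less atypical than in ordinary intraepithelial neoplasia, so I mustn't demand big nucleoli.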